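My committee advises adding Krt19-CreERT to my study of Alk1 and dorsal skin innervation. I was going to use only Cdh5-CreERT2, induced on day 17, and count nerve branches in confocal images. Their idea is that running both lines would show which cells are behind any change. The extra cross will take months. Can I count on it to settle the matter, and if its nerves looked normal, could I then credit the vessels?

You can count on it to target the perineurium while sparing skin vessels, but normal nerves would not let you credit the vessels. Krt19-CreERT labels sparsely, so a negative result leaves a sheath role open.

The cross is worth making. Cdh5-CreERT2 recombines in both endothelium and the perineurial sheath under your conditions, so it cannot separate them. Deleting Alk1 with Krt19-CreERT reduces laminin and leaves labeled nerves thinner and more branched, with the branching possibly due to lost basement membrane. Whether Cdh5-CreERT2 deletion does the same to nerves has not been established.

Start by documenting what your Cdh5 line deletes. Sort reporter-positive cells from mutants and Alk1-intact controls, expecting around one perineurial cell in every seven. Pick these out by their expression of Krt19, Slc2a1, Itgb4 and Perp without Pecam1, and measure Alk1 expression and loss. Include any labeled Schwann and mural cells, as both express a little Cdh5. This tells you which populations an endothelial driver would have to avoid.

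Next, breed the Krt19 line with a reporter and give 200 µg/g tamoxifen on day 17. Collect on days 32 and 49, and compare branches per labeled nerve against controls matched for hair-cycle stage. Restricting the count to labeled nerves matters, because the many unlabeled ones would dilute the effect. Examine the shape and cycling of hair follicles, which this line also targets.

Extra branching alongside normal follicles supports a perineurial requirement for Alk1. Vessels could still contribute, and testing that takes an endothelial driver verified to spare the other cells that express and lose the gene.

Set up the Krt19 cross now, write "Cdh5-expressing cells" for any phenotype from your original line, and add the verified endothelial driver if your thesis is to make a claim about vessels.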